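Read a cortical tracing experiment hastily, and you may decide that every unlabelled neuron projects within the forebrain. Yet small injections aimed at the descending class miss the earliest-born neurons, which get assigned by default. Even the order in which the classes arise can appear inverted.

Cell biologists meet a related trap when delivering several plasmids together. Many cells showing one marker fail to express the rest, and nobody knows why. Counting them all understates what a fully equipped cell produces. The shared mistake is assuming uniform reach.

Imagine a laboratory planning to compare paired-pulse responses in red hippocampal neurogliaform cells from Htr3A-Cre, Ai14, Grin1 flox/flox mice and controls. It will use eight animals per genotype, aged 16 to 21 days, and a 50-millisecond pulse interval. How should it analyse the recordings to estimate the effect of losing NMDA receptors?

One mean per genotype treats a genetic manipulation as universal, and unaffected members blur any real change. Red cells correspond to the marker-positive cultures, and receptor-free cells to the fully equipped subset. Pooling could roughly halve the effect.

Here no extra colour is needed, because the electrode can classify cells. About half keep NMDA/AMPA ratios above 1 and just a quarter lose all synaptic NMDA current, no better than in younger pups. This unexplained escape depends on the driver, being nearly absent with Nkx2.1-Cre. Calibrate against matched controls, plot each paired-pulse result against that cell's NMDA/AMPA ratio, and compare cells below the control minimum with escapers in the same slices.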